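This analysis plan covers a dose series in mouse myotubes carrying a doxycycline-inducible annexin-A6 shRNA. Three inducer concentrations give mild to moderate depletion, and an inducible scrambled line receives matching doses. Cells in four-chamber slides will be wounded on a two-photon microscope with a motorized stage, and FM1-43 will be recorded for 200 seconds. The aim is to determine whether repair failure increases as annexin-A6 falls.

Each recording reflects dye entering one cell, whose remaining annexin probably differs from its neighbors' even at the same dose. Intermediate curves can result, leaving as many as half the cells without a clear call. Counting only unmistakable failures could therefore flatten the dose response.

The primary outcome will be disappearance by 60 minutes. Chambers will have gridded glass bottoms, and targets and unwounded neighbors will be numbered on photographs taken before injury and matched an hour afterward. For each dose and independent experiment, we will calculate:

Loss fraction = wounded cells missing / all cells wounded.

Every target counts, regardless of its curve. We will compare each dose with its scrambled match and tabulate repaired, unrepaired and undetermined traces as secondary outcomes.

Doxycycline will be added only once differentiation is under way, because early annexin depletion can stop fusion. Myotube immunofluorescence will establish the depletion achieved.

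Support for this endpoint is inconsistent between laboratories. The analyst must therefore confirm at every dose that unwounded cells persist, retained cells are alive, and clear dye failures predict detachment.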